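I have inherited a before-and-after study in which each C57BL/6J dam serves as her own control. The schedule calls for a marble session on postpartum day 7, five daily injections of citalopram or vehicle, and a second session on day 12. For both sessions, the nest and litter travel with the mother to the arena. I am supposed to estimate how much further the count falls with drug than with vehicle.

A fall needs a starting height, and I doubt I will have one. With her litter beside her, a dam will probably bury zero to two of 20 marbles. Pairing can reduce noise, but a mouse that starts at one can only lose one. The unfamiliar arena will not rescue this, since the pups are what chiefly suppresses burying.

I will therefore run both sessions with the litter kept warm in a room she cannot hear. Each time, she gets 30 minutes on 5 cm of sawdust and then 20 minutes with marbles, and I score those at least two-thirds covered. I will equalize litters and compare changes against vehicle, since postpartum day and repeat testing could both shift counts.

I am tempted to try the dose on spare virgins, but they can be unaffected by repeated low doses that nearly stop separated dams from burying. My pilot must use dams. The evidence is narrow and may not extend to retesting, so I will check on both days that separated dams clearly outbury those with pups. I also need a sedation check.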